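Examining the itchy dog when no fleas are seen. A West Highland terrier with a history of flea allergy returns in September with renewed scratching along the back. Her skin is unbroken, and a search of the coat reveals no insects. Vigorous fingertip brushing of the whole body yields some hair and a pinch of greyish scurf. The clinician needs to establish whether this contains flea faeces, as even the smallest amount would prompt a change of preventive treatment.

Scanty material calls for two tests. Magnification might seem the surest way to find a trace, yet microscopy by itself can overlook roughly half of detectable cases in dogs. Wet paper misses fewer, probably because a tiny particle releases a broad stain.

Discard the hair and any bloody crusts, then divide the dry scurf equally. Sprinkle one share on white blotting paper and add three drops of water. After ten minutes of drying, tap the reverse and look for reddish halos. Mount the other share in liquid paraffin and search the whole coverslip at ×40 total magnification, with the condenser low and the light moderate, for dark red, round or comma-shaped particles.

One halo or one such particle is a positive result. Write "not detected" only when both shares are negative. If just the paper reacts, re-examine the skin for bleeding. Where only one test is possible in a dog, use paper.

These recommendations rest on limited evidence without a reference standard. Recording each result separately lets a practice check them.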